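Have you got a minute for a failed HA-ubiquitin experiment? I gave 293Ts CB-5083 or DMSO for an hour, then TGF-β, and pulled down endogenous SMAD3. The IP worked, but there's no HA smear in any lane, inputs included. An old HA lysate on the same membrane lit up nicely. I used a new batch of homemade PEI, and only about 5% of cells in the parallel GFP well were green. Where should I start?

Start with the new PEI. 293Ts should be at least 70% green, and blank inputs with a working HA control point to too little HA-ubiquitin expression.

- Test GFP at 2:1, 3:1 and 4:1 PEI to DNA by mass, alongside old PEI or a commercial reagent. Use 2 µg DNA per well of a six-well plate, complexed for 15 minutes without serum.
- If only the new batch fails, remake it at 1 mg/mL, fully dissolved and adjusted to pH 7 before filtering, since the filter removes undissolved PEI.
- If everything fails, try fresh DNA and low-passage cells at 70% confluence.

Confirm an HA smear in a small test lysate before repeating the IP. Meanwhile, try reprobing your membrane for endogenous ubiquitin, which may still give you a result.

In some systems, p97 inhibitor pretreatment blunts induced ubiquitylation, probably by draining free ubiquitin. If your repeat's CB-5083 lane is weaker than DMSO, check by adding the drug together with TGF-β.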